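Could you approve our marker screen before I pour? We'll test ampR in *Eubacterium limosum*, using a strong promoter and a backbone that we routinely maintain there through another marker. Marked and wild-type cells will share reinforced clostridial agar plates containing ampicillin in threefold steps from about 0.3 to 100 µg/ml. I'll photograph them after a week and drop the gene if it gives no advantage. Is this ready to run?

I would normally ask whether the plasmid replicates, but your routine use of it answers that.

I'm less happy with a rejection rule that hangs on a single antibiotic in a single setting. Failure there need not carry over to the drug's relatives or to other media, so such rules can eliminate good candidates.

Yours probably would. In *E. limosum*, ampR gives no advantage on ampicillin agar, although it protects to about 5 µg/ml in broth and works on carbenicillin plates at about 15–25 µg/ml. We don't know why. That range is also narrow enough to fit between two of your steps.

Please add carbenicillin and broth before allowing yourself to drop the gene. Titrate each drug at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, since your strain's limits may differ. If agar is short, spend most of it on carbenicillin between 5 and 35. Your window runs from the first dose that fully inhibits wild type to the last that supports marked cells. Confirm it by plating a fresh transformation alongside cells given no DNA, initially at 20–25 µg/ml carbenicillin, and checking colonies for the plasmid.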